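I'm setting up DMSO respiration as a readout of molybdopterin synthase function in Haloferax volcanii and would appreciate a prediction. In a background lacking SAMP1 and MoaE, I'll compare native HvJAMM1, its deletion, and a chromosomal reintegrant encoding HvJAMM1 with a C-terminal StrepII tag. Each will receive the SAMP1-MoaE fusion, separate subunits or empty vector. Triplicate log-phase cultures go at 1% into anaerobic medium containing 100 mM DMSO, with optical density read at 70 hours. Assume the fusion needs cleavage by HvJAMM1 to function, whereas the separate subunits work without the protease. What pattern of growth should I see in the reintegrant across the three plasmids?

I'll start from what the optical density measures, which is accumulated cells. With DMSO as the only electron acceptor, substantial growth needs DMSO reductase, its molybdenum cofactor and therefore working molybdopterin synthase. With the fusion, that chain also needs HvJAMM1 to expose SAMP1's C-terminal Gly-Gly for activation and sulfur loading.

Could I see turbidity without any synthase? Residual oxygen and reserves in the inoculum might support a little division, but a 1% inoculum needs six or seven doublings to regain its parent culture's density. In properly sealed anaerobic tubes, carryover should fall well short of that. The parent cells also can't bring in cofactor if they can't make it. The empty vector will show me this floor, including any contribution from the medium.

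My other question is whether the StrepII tag impairs the protease. If it abolished activity, the reintegrant would resemble the deletion, growing with separate subunits but not with the fusion. However, the tag is only eight residues long, and the zinc-binding and catalytic residues lie within the JAMM domain, away from the end of the sequence. The cells also need only enough cleaved fusion to supply a trace cofactor. The tag would probably have to remove most of the activity to change a 70-hour reading, and I see no particular reason to expect that.

I therefore expect the reintegrant to grow well with the fusion, grow well with the separate subunits, and show little or no growth with empty vector, matching the native HvJAMM1 strain. The deletion should grow only with the separate subunits. The fusion cultures are the informative comparison, since rescue there shows that the tagged protease works well enough in vivo, though this endpoint could hide a modest loss of activity.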